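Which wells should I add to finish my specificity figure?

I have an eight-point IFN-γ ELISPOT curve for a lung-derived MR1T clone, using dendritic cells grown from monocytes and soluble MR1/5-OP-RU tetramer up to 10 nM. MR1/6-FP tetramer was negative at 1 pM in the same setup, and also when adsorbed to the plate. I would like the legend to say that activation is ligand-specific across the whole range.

You need 6-FP at all eight concentrations, with the dendritic cells in the wells. So far, you have supported your legend at 1 pM only. Adsorbed tetramer asks whether the clone recognizes the complex directly, and cannot tell you what happens after another cell takes it up. With dendritic cells, this control can be quiet through the low doses and then stimulate at the highest ones.

Rerun the two series together, extending below 0.1 pM, and use cocultures without tetramer as background. Show 6-FP as a separate curve. If it bends upward without leveling off, give the concentration where it exceeds background instead of an EC50, and restrict your claim to lower doses. Yours might stay flat, since the pattern is established for only one clone.

Should it rise, omit the dendritic cells in one follow-up series and compare anti-MR1 with isotype across doses in another. Avoid writing that 6-FP itself is an agonist. Traces of agonist, extra surface MR1 and contaminants that provoke innate responses are all untested possibilities.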